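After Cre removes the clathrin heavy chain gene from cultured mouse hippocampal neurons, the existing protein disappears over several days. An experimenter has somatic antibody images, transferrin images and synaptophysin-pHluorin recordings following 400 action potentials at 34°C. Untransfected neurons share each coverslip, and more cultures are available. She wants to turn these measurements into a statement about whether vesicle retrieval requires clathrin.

Staining intensity is approximately background plus a constant times protein abundance. Subtracting background and dividing by neighboring cells cancels the constant:

c = (transfected − background)/(untransfected − background).

The pHluorin signal is baseline plus response size times the fraction still unquenched. Depletion can alter response size, so remove it:

f = (F − baseline)/(peak − baseline).

The initial retrieval rate is then R = −100 × df/dt, in percent per second.

Transferrin uptake T and retrieval R are separate functions of c. A low T(c) therefore says nothing certain about R at smaller c. Near c = 1/4, expect T to be largely lost while R is almost normal. Near c = 1/8, R can collapse despite the warm bath.

It follows that she must plot both against measured c, sampling daily from about 0.3 down to 0.1 or below. Evidence across labs is mixed, so her curves must test these thresholds. A flat R establishes tolerance only over the sampled range. A fall calls for wild-type rescue, acid quenching and confirmation that other endocytic proteins are unchanged.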